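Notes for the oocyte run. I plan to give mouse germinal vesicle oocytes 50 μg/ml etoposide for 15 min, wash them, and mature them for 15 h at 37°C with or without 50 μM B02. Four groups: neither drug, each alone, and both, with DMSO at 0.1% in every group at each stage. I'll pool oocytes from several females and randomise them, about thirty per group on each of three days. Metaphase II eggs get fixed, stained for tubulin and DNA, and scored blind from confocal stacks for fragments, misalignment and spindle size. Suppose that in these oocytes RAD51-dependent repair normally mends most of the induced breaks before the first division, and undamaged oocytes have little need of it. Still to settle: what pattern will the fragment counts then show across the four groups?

Etoposide creates the breaks, and B02 is present during the period when RAD51 would repair them. Since undamaged oocytes have little need of that repair, B02 should matter mainly after etoposide.

Solvent and handling are matched, but selection at metaphase II will not cancel between groups. Heavily damaged oocytes can arrest in meiosis I, so the combined group may lose its worst cases before scoring. To erase the difference, however, arrest would have to remove nearly every oocyte carrying extra fragments. The checkpoint is leaky and responds mainly to kinetochore attachment, so fewer eggs and an understated effect are more likely. Recording polar body extrusion in each group will show the extent of this loss.

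B02 at 50 μM could also disturb spindles independently of repair. The B02-only group would reveal this, and displaced whole chromosomes count as misalignment, so a large false fragment signal is unlikely.

Fragment counts should therefore be near zero with neither drug and with B02 alone, modestly raised with etoposide alone, and clearly highest with both. The increase from B02 after etoposide should exceed any increase from B02 alone, reflecting breaks that RAD51 would otherwise have mended.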